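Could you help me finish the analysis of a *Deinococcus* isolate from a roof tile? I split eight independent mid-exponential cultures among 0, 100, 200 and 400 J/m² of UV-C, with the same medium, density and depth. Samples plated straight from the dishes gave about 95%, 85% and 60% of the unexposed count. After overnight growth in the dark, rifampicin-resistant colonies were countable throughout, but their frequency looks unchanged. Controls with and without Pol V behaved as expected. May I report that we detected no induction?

Yes, provided the calculation agrees with your impression.

A negative at 100 J/m² or above can mislead when the exposure kills most of the population. That is a real concern with sensitive pseudomonads, which may respond only at much smaller doses. Your immediate counts, however, show that nearly every cell survived the first exposure. For this organism, 100 J/m² is already a low dose, and there was no population crash for regrowth to hide. You can analyse the experiment as it stands.

1. Correct the overnight colony counts for dilution and plated volume. For each culture and dose, divide resistant cells by total viable cells.
2. Take the median of the eight frequencies at each dose. Divide each irradiated median by the unirradiated median to obtain fold induction.
3. Compare each dose with zero using a rank-based test. Since you split the cultures, a Wilcoxon signed-rank test is suitable. Apply Holm's correction to the three comparisons.
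4. Plot the individual frequencies so readers can judge how small an increase the scatter could have concealed.
5. Tabulate dose, survival and induction, and include the controls. Their behaviour and the gradual decline in your isolate's survival show that UV reached the cells.
6. If the ratios are near one and the tests show no increase, write: "UV-induced mutagenesis to rifampicin resistance was not detected at 100 to 400 J/m², with survival of about 95% to 60%."

Keep the statement tied to that range, since such a tolerant organism might respond to larger exposures. Any claim about which polymerases it has would need genetic evidence. Neither point delays the report you propose, and you have no need to repeat the work at smaller doses.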